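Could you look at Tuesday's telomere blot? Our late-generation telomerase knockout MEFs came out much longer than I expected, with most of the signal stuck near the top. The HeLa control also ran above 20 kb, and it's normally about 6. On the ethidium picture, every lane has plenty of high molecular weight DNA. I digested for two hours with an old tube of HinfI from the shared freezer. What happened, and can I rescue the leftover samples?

The digest almost certainly failed, most likely because the old HinfI has lost activity. HinfI should reduce bulk DNA to a smear mostly below 2 kb, so the ethidium picture and oversized HeLa both point to uncut DNA. Don't take any lengths from this blot.

The leftovers should be fine. Ethanol precipitate anything already in digest buffer or loading dye, and redissolve gently without vortexing. First test fresh enzyme and buffer for an hour on lambda DNA, alone and mixed with a little sample, with the old enzyme in a third lambda tube. If only the old enzyme fails, you have your answer. If the mixture fails, your prep contains an inhibitor, so extract with phenol and chloroform, precipitate, and wash with 70% ethanol. Make new DNA only if it still won't cut.

Then digest 2 µg overnight at 37°C with about 20 units each of fresh HinfI and RsaI in 50 µl. Check a tenth on a minigel before committing to the blot, where HeLa should return to about 6 kb.

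Even late-generation knockout MEFs can have fragments above 20 kb, depending on background. If HeLa recovers but they stay near the top, use a pulsed-field gel.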